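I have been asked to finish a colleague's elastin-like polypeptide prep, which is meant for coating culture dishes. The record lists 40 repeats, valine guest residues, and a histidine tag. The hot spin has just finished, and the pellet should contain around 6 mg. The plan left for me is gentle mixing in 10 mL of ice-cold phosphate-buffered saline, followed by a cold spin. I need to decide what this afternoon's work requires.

A rushed spin would understate my yield if product were still undissolved. Would cooling be enough here? It can fail for leucine chains near 20 repeats, especially above roughly 0.4 mg/mL, which need brief warming and sonication in an ice bath. Mine will be at 0.6 mg/mL, but it is a 40-repeat valine construct, and those redissolve readily. I will mix gently until it dissolves, spin cold, and save the supernatant as planned. Since experience varies between labs, I will check the leftover pellet on my routine gel.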